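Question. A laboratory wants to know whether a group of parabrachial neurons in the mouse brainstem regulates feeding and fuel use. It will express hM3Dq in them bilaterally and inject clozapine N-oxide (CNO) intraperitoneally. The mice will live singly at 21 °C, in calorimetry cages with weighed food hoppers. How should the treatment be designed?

Model answer. The experimenter sets how intensely the cells are excited, while the outcomes reflect the whole body. Intense excitation may bring on a general slowdown that imitates a selective effect. A torpid mouse eats little and runs largely on fat, so these neurons could wrongly be credited with regulating both.

In BDNF neurons of the solitary tract nucleus, the customary 1 mg/kg CNO can produce a torpor-like state, probably by overdriving them, whereas about 0.03 mg/kg reduces feeding without detectable slowing. For parabrachial cells this is only a suspicion, which a dose series should settle.

Give vehicle and 0.03, 0.1, 0.3 and 1 mg/kg. Follow hourly energy expenditure, and record temperature at 0, 2 and 24 hours. Test feeding and fuel use at the lowest effective dose that depresses neither. If no dose separates the effects, report them together.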